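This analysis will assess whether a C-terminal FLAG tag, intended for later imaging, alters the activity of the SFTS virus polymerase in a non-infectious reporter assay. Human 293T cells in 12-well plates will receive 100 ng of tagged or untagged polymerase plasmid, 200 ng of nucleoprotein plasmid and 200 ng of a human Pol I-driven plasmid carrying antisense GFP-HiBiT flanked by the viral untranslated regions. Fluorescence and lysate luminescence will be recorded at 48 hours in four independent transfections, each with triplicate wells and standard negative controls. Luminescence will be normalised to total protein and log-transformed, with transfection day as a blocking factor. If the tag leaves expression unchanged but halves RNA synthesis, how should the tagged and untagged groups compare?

Pol I reporter systems were developed largely for influenza, whose polymerase works in the nucleus. They rely on a promoter matched to the host species, a transcript with usable viral ends, and that transcript reaching the viral proteins. The human promoter suits 293T cells. SFTS virus replicates in the cytoplasm, but enough Pol I transcript reaches that compartment for the approach to work with bunyaviruses. Any inefficiency in template delivery would also be shared by both groups.

The method further assumes that reporter protein appears only after the viral polymerase copies the antisense template. Host Pol II could bypass this step by making sense transcripts from cryptic plasmid promoters, and HiBiT is sensitive enough to detect such leakage. However, the intended Pol I product is uncapped and antisense, so it cannot itself yield reporter, and leakage is usually small beside the output of a working system. For illustration, background at 5% of the total untagged signal would shift the ratio from 0.50 to about 0.53. It would need to supply half the signal to shift it to 0.75. The standard control lacking active polymerase measures this contribution directly.

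Finally, reporter output must track RNA synthesis. Replication creates additional templates, which could magnify a defect, while limiting nucleoprotein could compress one. These effects matter when inferring a catalytic rate per enzyme, but a halving of overall RNA synthesis, including reporter mRNA, should carry through approximately to protein. Nothing given suggests saturation.

The tagged group should therefore show roughly half the protein-normalised luminescence of the untagged group, with correspondingly lower GFP fluorescence and both groups above the negative controls. With transfection day as a block, the expected tagged-minus-untagged difference is about −1 on a log2 scale, or −0.30 on a log10 scale. The design is suitable as planned.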